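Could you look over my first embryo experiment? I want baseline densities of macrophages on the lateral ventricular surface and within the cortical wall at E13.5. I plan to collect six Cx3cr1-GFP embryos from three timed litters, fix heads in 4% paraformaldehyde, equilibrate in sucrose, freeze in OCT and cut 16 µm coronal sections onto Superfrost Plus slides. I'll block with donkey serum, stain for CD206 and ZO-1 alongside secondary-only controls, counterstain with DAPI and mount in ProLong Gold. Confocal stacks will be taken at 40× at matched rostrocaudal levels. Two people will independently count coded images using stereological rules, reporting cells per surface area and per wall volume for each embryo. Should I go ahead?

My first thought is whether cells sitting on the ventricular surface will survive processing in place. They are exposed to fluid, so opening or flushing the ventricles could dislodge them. Fixing the heads whole postpones that exposure, but does anything protect the cells afterward? Every coronal section opens the ventricle. When the OCT dissolves, a rounded macrophage is left hanging from a narrow contact, perhaps partly cut away, through blocking, antibody incubations and repeated washes. Charged glass holds a broad sheet of tissue well, but may not keep a lone cell at its edge in position. Cells within the wall face little such risk because tissue surrounds them.

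I would therefore expect some surface cells to disappear and others to land in the lumen, where they would be scored as floating. Both errors lower the surface density. The ZO-1 line could still look perfect and the two counters agree closely, so nothing planned would warn me. Gentler washing or free-floating staining would still leave the cells unsupported, whereas a permeable gel over the surface should hold them while letting antibodies through.

I would replace the cryosections with roughly 500 µm vibratome slices of agarose-embedded brain, re-embedding each slice in agarose straight after cutting and before any staining. Imaging GFP in one pilot slice before and after staining will show whether the cells stay put and the antibodies reach the counting depth.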